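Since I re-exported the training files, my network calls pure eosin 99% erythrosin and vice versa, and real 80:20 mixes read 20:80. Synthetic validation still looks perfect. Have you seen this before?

This is almost certainly a label swap between eosin and erythrosin, introduced during the re-export. A clean reversal means the network still separates the dyes well but has their names backwards. Synthetic validation looks perfect because it is built from the same mislabelled references.

The quickest check is to plot the two pure decays exactly as the training code loads them. In water, eosin Y has a lifetime of about 1 ns and erythrosin B about 0.1 ns. Both are longer in alcohols, but erythrosin remains much faster. Then look in these places, in order:

1. The file order may have changed. If the loader assigns labels by position in a folder listing, new names or export order can swap them. The two dyes sort next to each other, so a prefix or capital letter is enough. Assign labels explicitly by dye name.

2. The files or columns may have been misnamed during export. If the file called eosin holds the fast decay when opened on its own, re-export both from the raw acquisitions.

3. The prediction script may still use the old output order. If the training decays and labels agree, compare the training class list with the one used for reporting. Correcting that list fixes it without retraining.

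For either of the first two, regenerate the synthetic set, delete cached arrays and retrain. Swapping the output names works as a stopgap, but check that any brightness or concentration factors follow the right dye, because eosin is much brighter.

If everything appears correctly labelled, run the same real files through the old model, or fit them by non-negative least squares against the original references. Should those also come out reversed, check how the test files are labelled and measure fresh pure solutions.

Afterwards, save the class names with the model and test every retraining on both measured pure dyes and a real 80:20 mix. A 50:50 control would hide this fault.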